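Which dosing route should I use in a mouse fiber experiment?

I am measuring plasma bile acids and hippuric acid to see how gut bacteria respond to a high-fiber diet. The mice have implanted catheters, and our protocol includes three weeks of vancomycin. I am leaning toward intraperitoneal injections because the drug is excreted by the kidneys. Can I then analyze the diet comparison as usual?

Run a pilot first, because injection may alter your endpoints. In rats, repeated intraperitoneal vancomycin depresses secondary bile acids and hippuric acid in a pattern resembling oral treatment. Mostly renal excretion still leaves room for some intestinal exposure. Bile is a suspected path, but the evidence is slim and mice need their own verification.

On one diet, include injected and oral groups, a vehicle for each, and untreated mice. Bleed repeatedly with consistent fasting and timing, and measure fecal vancomycin and bacterial composition. Analyze log10(value / concurrent untreated median) with fixed treatment and day effects and a random mouse effect. Then cluster the t-values from the drug-versus-vehicle contrasts.

The warning sign is an injected group that sits with the oral group while several secondary bile acids keep falling. In that case, your diet experiment needs antibiotic-free groups.

Hippuric acid alone won't decide it, since it tends to fall whatever the route and also reflects host conjugation and kidney function. Check renal injury markers. A rise in taurine-conjugated primary bile acids points more selectively to gut exposure, but its absence is no guarantee.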